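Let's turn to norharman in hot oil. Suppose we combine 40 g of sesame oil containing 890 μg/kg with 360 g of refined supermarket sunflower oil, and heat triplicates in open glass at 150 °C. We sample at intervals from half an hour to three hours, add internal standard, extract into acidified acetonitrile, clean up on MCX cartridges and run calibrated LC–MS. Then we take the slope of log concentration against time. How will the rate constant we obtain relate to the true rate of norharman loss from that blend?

We start with the mass balance: a tenfold dilution of the sesame oil gives about 89 μg/kg. Could the sunflower oil, at 90% of the blend, bring its own norharman? It would need about 10 μg/kg to raise our starting level by a tenth. Norharman comes mainly from seed roasting, and refining removes much of it, so we expect little. More importantly, it would be the same molecule in the same liquid, disappearing at the same fractional rate. It would move the intercept of our log plot and leave the slope alone.

Next, could we be making norharman while we lose it? Our slope would then understate the loss. To matter, formation would have to replace an appreciable share of tens of micrograms per kilogram. But the tryptophan and protein that feed it during roasting mostly stay in the seed cake, and refined sunflower oil supplies almost none. Substantial formation is unlikely here.

Finally, the oil changes as we heat it. It warms up, then oxidises, and its oxidation products may consume norharman faster later on. Starting our samples at half an hour should exclude most of the warm-up, and any important acceleration would appear as curvature in the plot, in which case our slope is an average over the interval. Ageing oil could also alter recovery or ionisation, but the internal standard and cation-exchange cleanup should keep that error small. A constant recovery error would not affect the slope at all.

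So the negative of our slope, using natural logs, should be a good estimate of the true pseudo-first-order loss constant for this blend, with no substantial bias expected in either direction. If we use base-ten logs, we multiply by 2.303. It describes total disappearance, including any evaporation, at 150 °C with this vessel's exposure to air over the sampled period.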